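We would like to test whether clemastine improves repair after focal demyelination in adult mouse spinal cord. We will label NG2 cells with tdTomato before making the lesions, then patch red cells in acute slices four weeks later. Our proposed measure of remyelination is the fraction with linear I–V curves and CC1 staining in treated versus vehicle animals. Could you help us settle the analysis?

That fraction could rise without any new myelin. In the barrel cortex of at least one NG2-lineage GCaMP3 line, cells selected by live fluorescence meet both criteria while lacking myelin basic protein (MBP). Whether that happens with tdTomato in spinal lesions is something your own tissue must answer.

First stain matched fixed lesions from both groups for the reporter, CC1 and MBP. Look for labeled CC1+ cells whose processes lead into MBP+ sheaths, since lying beside surviving myelin or debris is insufficient.

Then include 5 mM biocytin in every recording, fix, and stain for MBP, CC1 and NG2, with streptavidin to show the fill. Trace processes in 0.3 µm confocal steps, accepting negatives only when spared myelin at that depth stains. If the sections are rich in labeled myelinating cells and your fills lack them, patch selection is underrepresenting repair.

List linear, CC1+ cells without sheaths as putative differentiating oligodendrocytes, noting their selection by live fluorescence. Make labeled cells with MBP+ sheaths in fixed sections, summarized per animal, your measure of remyelination.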